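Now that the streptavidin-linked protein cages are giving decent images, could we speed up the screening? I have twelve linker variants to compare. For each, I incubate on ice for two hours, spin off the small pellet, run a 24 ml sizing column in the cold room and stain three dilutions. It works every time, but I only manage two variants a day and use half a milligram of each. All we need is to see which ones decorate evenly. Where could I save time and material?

I'd drop the sizing column for the screen and stain the mixtures directly. Cages are large enough to judge against some free protein, and you could do all twelve in a day or two.

Set up 10 to 20 µl reactions in parallel, keeping your current concentrations and ratios so assembly stays comparable. At 1 mg/ml, that is only 10 to 20 µg each. Keep the two hours on ice, since they now share one incubation, then spin for ten minutes. Note any large pellets, because a variant that mostly crosslinks can still leave a good-looking supernatant.

Make one grid per variant at the concentration that usually works, often 0.02 to 0.05 mg/ml, diluting just before application. Include undecorated cages and a variant you have already imaged after the column, which tells you whether the shortcut changes the result. Score about 100 particles per variant across several squares as bare, partly decorated, evenly decorated or clumped.

If free streptavidin obscures the cages, reduce its excess or wash the sample two or three times in a 100 kDa spin concentrator, watching for losses. Where that fails, a 2.4 ml analytical sizing column takes 25 to 50 µl and runs in about half an hour. Save the full prep for the best two or three.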